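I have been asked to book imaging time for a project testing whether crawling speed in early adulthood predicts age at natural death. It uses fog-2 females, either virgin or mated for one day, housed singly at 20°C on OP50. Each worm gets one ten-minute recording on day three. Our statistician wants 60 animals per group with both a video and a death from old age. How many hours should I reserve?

Twenty hours would cover 120 worms, but I must also film those I will later lose. Although few should crawl off, over half the virgins may rupture through the vulva. Mating nearly abolishes that, yet even one day can cost about half through internal hatching. Dividing 60 by a retention of 0.40–0.45 gives about 135–150 per group, counting only successful matings. I will reserve 50 hours. Experience differs between labs, so I will check retention in a pilot followed to the last death before confirming the booking.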